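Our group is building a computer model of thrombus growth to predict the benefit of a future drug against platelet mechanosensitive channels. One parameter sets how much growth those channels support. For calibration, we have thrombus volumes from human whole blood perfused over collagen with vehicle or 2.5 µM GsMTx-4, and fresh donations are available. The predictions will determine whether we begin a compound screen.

Calibrate the parameter by comparing NF449 plus GsMTx-4 with NF449 alone. NF449 at 1 µM shuts off P2X1, which otherwise aids thrombus growth and loses around 40% of its calcium response to 2.5 µM GsMTx-4. Fitting the existing pairs could credit a selective drug with P2X1 inhibition that it would never deliver.

1. Establish complete blockade by challenging Fura-2-loaded washed platelets with 10 µM α,β-methylene ATP, keeping external calcium and 0.32 U/mL apyrase present.
2. Collect four volumes from each fresh donation, with equal solvent throughout: vehicle (C), GsMTx-4 (G), NF449 (N) and both (NG).
3. Switch P2X1 off in the model, and fit the parameter to the donors' values of 100 × (1 − NG/N).
4. Also tabulate 100 × (N − NG)/C, which scales the loss to untreated thrombi. Because the pathways can overlap, neither percentage directly predicts benefit with P2X1 active.
5. Carry donor variation into the predictions before deciding on the screen.

The parameter will represent GsMTx-4-sensitive growth independent of P2X1. Choosing Piezo1 as the screening target will need genetic support.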